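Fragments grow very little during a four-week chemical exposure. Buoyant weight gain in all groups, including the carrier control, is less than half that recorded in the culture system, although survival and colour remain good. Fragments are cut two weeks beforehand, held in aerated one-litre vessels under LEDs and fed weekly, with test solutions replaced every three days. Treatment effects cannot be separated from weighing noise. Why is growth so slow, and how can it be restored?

The likeliest cause is alkalinity depletion between renewals. One litre of seawater holds about 2.3 meq, and depositing 50 mg of skeleton removes 1 meq. A fragment that normally gains 15 to 20 mg a day would therefore use around half in three days, so calcification slows while colour stays good.

To check, measure alkalinity in fresh medium and in control vessels after one, two and three days, and compare light, temperature, salinity and pH with the culture system. Then address the causes in this order:

1. If alkalinity falls by more than about 10%, renew daily and use larger vessels or smaller fragments. Allow roughly one litre per 10 mg of skeleton deposited between renewals. Alternatively, replace the measured loss daily with sodium bicarbonate at 84 mg per meq, monitoring pH and keeping calcium near 420 mg/L.
2. If alkalinity holds, suspect weak water movement, since bubbling gives much less flow than culture pumps. Add a stir bar beneath a raised fragment holder.
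3. Light may be lower than in culture. Measure PAR at fragment height and match it, typically at 100 to 250 µmol photons per square metre per second.
4. Weekly feeding may supply less than the culture system does. Offer Artemia nauplii two or three times a week, a few hours before renewal.
5. Fragments may still be healing. If ones cut on the same day also grow slowly in culture, extend recovery to four weeks.
6. If every group contains the carrier, it may contribute. Dimethylformamide (DMF) can make Montipora digitata eject its mesenterial filaments (digestive threads) below the usual 100 µL/L limit, despite good colour and survival. Whether this slows growth is uncertain, so compare filament ejection and weight gain with and without your carrier. If they differ, reduce it or dose without solvent.

Before the next exposure, run a two-week pilot without chemical, comparing the present regime with and without carrier, daily renewal and matched fragments in the culture system. Aim for about 80% of culture growth, and move to flow-through if static vessels cannot approach that.

Weighing noise can be reduced too. Use a balance reading to 0.1 mg, shield it from draughts, correct for water density, and remove algae and bubbles from the mounts. Weighing an inert reference each session will reveal drift.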